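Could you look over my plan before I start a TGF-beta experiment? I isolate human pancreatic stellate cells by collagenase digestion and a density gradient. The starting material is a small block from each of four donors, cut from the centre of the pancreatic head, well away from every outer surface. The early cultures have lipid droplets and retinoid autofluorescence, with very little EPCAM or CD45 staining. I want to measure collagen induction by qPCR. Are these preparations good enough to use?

Go ahead with these preparations and your usual quality checks. Those checks can mislead when the digest includes the surface of the pancreas, as it does with a whole mouse organ. The mesothelial covering can then travel through the gradient with the stellate cells and pass for them. Your blocks come from the interior, so that covering never entered the digest, and you have no reason to add a sort to remove it.

1. Record lipid droplets, retinoid autofluorescence, and EPCAM and CD45 staining for each donor, as you have been doing. Check viability before plating.
2. Use every preparation at the same early culture age and seeding density. Stellate cells activate on plastic, so unequal time in culture would shift the baseline.
3. Split each donor's cells between vehicle and TGF-beta wells, with three wells per condition. Keep both conditions on the same plate.
4. Rest the cells overnight in low-serum medium, then treat them. A common starting point is 5 ng/mL TGF-beta 1 for 24 hours.
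5. Extract RNA from the paired wells together and reverse transcribe equal amounts. Include controls without template and without reverse transcriptase.
6. Measure COL1A1 and ACTA2, with SERPINE1 to confirm that the treatment worked. Normalize to two reference genes that stay stable under treatment.
7. Subtract the mean reference Ct from the target Ct to obtain ΔCt, and average the replicate wells. For each donor, subtract the vehicle ΔCt from the treated ΔCt to obtain ΔΔCt. Fold change is 2^(−ΔΔCt), provided amplification efficiencies are close to 100%.
8. Compare the paired ΔCt values, counting donors as your four biological replicates. Plot each donor separately so that readers can see how consistent the response is.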